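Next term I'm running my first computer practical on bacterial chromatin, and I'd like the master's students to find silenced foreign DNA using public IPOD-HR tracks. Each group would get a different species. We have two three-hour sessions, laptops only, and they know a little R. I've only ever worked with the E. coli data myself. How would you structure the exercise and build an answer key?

I'd have everyone learn on E. coli in session one, then tackle their own species in session two, with a key built from independent annotations. The main trap is that silenced DNA doesn't always give the positive signal you're used to, probably because some protein-DNA complexes partition away from the interphase. Extended negative regions are associated with Rok in Bacillus subtilis and probably with H-NS in Vibrio cholerae. Students hunting only for peaks could miss the best examples.

Public data cover few species, so start with those three and check GEO before promising each group its own. Groups can always split by mutant or condition. Supply signed tracks from before and after polymerase subtraction in 50 to 100 bp bins, with GC content, annotation and expression where available, as one small RDS file each. Check that assemblies match and that negative values haven't been clipped, and have students install GenomicRanges, zoo and ggplot2 beforehand.

In the first session, spend 30 minutes on the method, an hour plotting familiar loci such as bgl and the cryptic prophages, and an hour completing a skeleton caller, leaving the rest for discussion. A 500 bp rolling median, keeping stretches of at least 1 kb above the 90th percentile, is a reasonable start, with the 75th for comparison. In the second, allow 45 minutes to browse the new genome, 90 to call both high and low domains and compare them with GC and expression, and 45 for presentations. For low domains, rerun the caller on the inverted track and keep those also present before polymerase subtraction, which can itself create troughs at highly transcribed genes.

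For the key, take published prophage and island coordinates, supplemented by PHASTEST or IslandViewer. Good candidates include SPβ and skin in B. subtilis, and VPI-1 and VPI-2 in V. cholerae. For each, record the signal's direction, expression and any silencer ChIP or knockout evidence, then label it supported, candidate or not silenced. Add decoys such as a ribosomal protein operon, and mark reasoning and approximate overlap rather than exact boundaries.

Run every dataset yourself first and save the intermediate results, so a group stuck on R can rejoin at the next step.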